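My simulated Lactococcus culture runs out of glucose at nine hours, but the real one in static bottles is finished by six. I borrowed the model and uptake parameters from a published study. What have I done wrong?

Probably nothing, beyond borrowing parameters that don't fit your culture. The likeliest culprit is a low maximum glucose uptake rate, especially if it came from a chemostat, another strain or a different temperature. Next, check starting biomass, since a fourfold underestimate costs two doublings, and confirm the glucose units. Finally, if you use a rich medium such as M17, the model may need more generous amino acid uptake.

Measure OD and glucose hourly, mixing first because the cells settle, and plot log biomass for both cultures. Parallel but offset lines implicate the inoculum or OD conversion. A steeper real slope implicates the uptake limits. If growth matches but glucose doesn't, the model's yield is too high, so check that it makes mostly lactate. Refit that parameter and test it on a second run.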